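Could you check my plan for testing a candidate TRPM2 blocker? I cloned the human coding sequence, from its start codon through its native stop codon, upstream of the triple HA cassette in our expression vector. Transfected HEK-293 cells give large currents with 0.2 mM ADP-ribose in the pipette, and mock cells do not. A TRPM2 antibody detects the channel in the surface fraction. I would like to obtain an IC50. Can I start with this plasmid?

Yes. Trouble arises when three HA copies are translated onto human TRPM2's C-terminus. That channel reaches the surface but loses most of its ADP-ribose current and nearly all its peroxide response, and stopping translation after one copy largely repairs it. Your insert retains its native stop, so your channel is untagged.

Keep pipette ADP-ribose and calcium constant, let the current stabilize, and apply increasing blocker concentrations. Include washout and time-matched vehicle recordings to assess rundown. Divide each leak-corrected current by its predrug value, then fit a Hill curve for the IC50.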